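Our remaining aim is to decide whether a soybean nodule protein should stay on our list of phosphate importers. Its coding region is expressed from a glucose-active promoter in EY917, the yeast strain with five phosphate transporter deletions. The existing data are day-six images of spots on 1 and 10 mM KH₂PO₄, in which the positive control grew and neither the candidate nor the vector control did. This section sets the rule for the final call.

Those images cannot exclude uptake too slight to support growth by itself. We will therefore repeat the assay at 0, 0.1, 1 and 10 mM phosphate, with and without 1 mM glycerol-3-phosphate as a basal phosphorus supply. Inocula will be grown with that supplement, washed and starved for four hours. The candidate stays if it beats the neighboring vector control in either series in a phosphate-dependent way. Only failure in both will be reported as no detectable activity. Support for this design is still narrow, so any positive will be checked by radiotracer uptake.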